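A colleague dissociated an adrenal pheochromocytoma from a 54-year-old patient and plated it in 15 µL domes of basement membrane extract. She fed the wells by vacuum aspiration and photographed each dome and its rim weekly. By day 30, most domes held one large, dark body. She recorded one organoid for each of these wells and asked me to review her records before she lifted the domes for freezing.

Her photographs stop at the rim, yet in these cultures organoids can emerge beyond the matrix from about day 14. Cells inside form a web that contracts into a separate dense cluster, which is probably what she counted. The pattern rests on few tumours, so she should check by scanning each well from wall to wall, tallying outside organoids, inside organoid-like structures and dense clusters separately. She should feed by hand, checking the spent medium. At harvest, she should keep the medium and rinse the floor before dissolving the dome, labelling clusters separately and excluding them from yield.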